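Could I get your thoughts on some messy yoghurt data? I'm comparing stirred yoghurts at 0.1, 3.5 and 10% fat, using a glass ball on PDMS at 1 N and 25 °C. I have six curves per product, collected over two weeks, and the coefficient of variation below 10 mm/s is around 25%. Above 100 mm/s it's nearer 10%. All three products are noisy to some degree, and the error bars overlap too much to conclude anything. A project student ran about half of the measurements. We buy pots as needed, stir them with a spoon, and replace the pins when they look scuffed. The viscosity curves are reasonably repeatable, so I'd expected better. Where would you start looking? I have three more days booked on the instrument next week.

I'd start with the pins. Low-speed friction depends strongly on surface condition, while at higher speeds a fluid film increasingly separates the surfaces. That fits your scatter and your repeatable viscosities. PDMS wears and picks up fat and protein well before it looks scuffed.

Before next week, plot friction at about 1 mm/s in run order, marking pin changes, operator and pot. Drift or jumps at pin changes implicate the surfaces. An operator offset suggests different cleaning or loading, my second suspect. Differences between pots would point to yoghurt age or stirring. Check that the recorded load stayed near 1 N too.

On day one, have each of you run three loadings of a reference oil and three from one pot, using pins from one batch with a fixed run-in. Clean identically with detergent, water and a brief ethanol rinse, then dry. Noisy oil indicates the pins, cleaning or mounting, while noise only in yoghurt indicates handling or deposits.

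Use days two and three for six fresh loadings per product, with one operator. Run blocks containing all three yoghurts in random order, with new pins for each block, and compare within blocks. Buy one lot per product, and fix the stirring strokes and rest time. If scatter stays well above 10 to 15%, use fresh pins for every loading.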